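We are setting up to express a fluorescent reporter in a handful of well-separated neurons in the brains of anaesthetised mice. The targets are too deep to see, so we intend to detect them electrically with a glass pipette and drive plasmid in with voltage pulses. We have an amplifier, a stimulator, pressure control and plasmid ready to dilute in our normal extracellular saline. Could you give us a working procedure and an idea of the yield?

Your most important change is to leave out the saline. It seems natural for a pipette that stays outside the cell, but in this preparation saline or ACSF can produce no labelling at all. Cells are still detected, so nothing warns you during surgery. Sodium may harm permeabilised neurons, although that is unproven.

1. Prepare internal solution containing 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Add 50–300 ng/µl plasmid and a fluorescent dye to show clogs, then filter.
2. Insert a 4–12 MΩ pipette under about 150 mbar, reducing this to 15 mbar at the target depth.
3. Move forward at 2 µm per second. Stop once successive steps bring resistance 8–10% above baseline.
4. Release the pressure without suction. A further increase suggests good contact. After a sharp fall, clear the tip and search again.
5. Listen for spikes for 1–2 minutes. Probe silent cells with single 2–5 ms pulses of 10–200 nA, and leave any that never fire.
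6. Electroporate at about −12 V, using 0.5–2 ms pulses at 50 Hz for about a second.
7. Log each position and depth, keep sites at least 200 µm apart, and perfuse 4–7 days later.

Plan on roughly one labelled neuron for every six penetrations. Spike confirmation and tuning may improve that, but do not count on it yet. The number of mice is cells needed ÷ (penetrations per mouse × yield per penetration × usable fraction), plus pilots. Start by assuming that 0.7 of the cells are well filled and correctly placed.

Support for the solution choice comes from a single laboratory working in mouse cortex, so process two or three brains first, match cells to your log, and update both rates. If good contacts yield nothing, check the solution and plasmid. If you find clusters, reduce the voltage.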